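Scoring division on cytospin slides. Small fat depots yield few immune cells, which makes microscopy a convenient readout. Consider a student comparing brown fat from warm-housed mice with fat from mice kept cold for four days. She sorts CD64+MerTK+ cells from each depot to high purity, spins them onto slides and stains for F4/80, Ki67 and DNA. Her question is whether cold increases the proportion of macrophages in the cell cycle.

She should count Ki67+ nuclei among F4/80+ cells on coded slides, calculate a percentage for each mouse and compare the groups. With unsorted cells, this would be unsafe, because cold expands monocyte-derived dendritic cells that also express F4/80 and may account for much of its associated Ki67. Her cells, however, were selected for CD64 and MerTK together, which identifies macrophages and leaves those dendritic cells behind. No further separation is needed. If the percentage rises, she can read it directly as a greater proportion of macrophages in cycle.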